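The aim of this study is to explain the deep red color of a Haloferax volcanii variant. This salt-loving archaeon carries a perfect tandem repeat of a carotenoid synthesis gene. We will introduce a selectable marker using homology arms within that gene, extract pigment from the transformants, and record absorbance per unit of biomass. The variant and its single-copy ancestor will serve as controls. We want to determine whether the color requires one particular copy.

The primary analysis will group clones by insertion position. Pooling them could falsely suggest redundancy, because knockouts of identical copies can be recovered very unevenly, leaving the influential copy untested. Evidence for this is limited and bacterial, so we will measure recovery ourselves.

Twelve independently derived clones will each undergo two PCRs sharing a primer beyond the marker site. The partner will bind outside the repeat for the first copy and across the junction for the second. Clones that lose the duplication will be excluded. Because Haloferax is polyploid, we will also require loss of the intact allele at the disrupted position.

If both groups are represented, each will be compared with the controls. Unchanged absorbance will establish dispensability only for the copy disrupted, within assay precision.

An empty group will end colony screening. We will then attempt targeting with a position-specific arm and compare promoterless, native-promoter and junction-plus-promoter reporters alongside growth curves. Reporter differences will count as indirect evidence, and an unrecovered knockout will not be classified as lethal.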